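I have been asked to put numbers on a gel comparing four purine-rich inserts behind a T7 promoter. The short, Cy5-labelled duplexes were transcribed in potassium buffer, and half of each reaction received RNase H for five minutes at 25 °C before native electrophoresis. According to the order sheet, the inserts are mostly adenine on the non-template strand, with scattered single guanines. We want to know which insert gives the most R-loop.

Can I count the signal that digestion removes? That undercounts when the displaced strand folds into a stable G-quadruplex, especially a short-looped one, because such R-loops can partly survive mild RNase H treatment. Labs differ on this, so with such a template I would check a digestion time course.

These inserts have only isolated guanines, however, and lack the runs needed for that fold. RNase H sensitivity is a reasonable criterion here. I will calculate the shifted fraction of each lane, subtract the digested value from the undigested one, and rank the four inserts.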